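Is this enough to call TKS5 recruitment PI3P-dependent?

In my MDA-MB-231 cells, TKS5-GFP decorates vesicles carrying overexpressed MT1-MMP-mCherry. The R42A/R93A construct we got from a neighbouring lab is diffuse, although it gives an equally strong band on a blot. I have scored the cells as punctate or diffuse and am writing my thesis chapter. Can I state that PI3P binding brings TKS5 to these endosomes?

No, because that construct removes two separable functions. R42A abolishes detectable phosphoinositide binding, yet keeps MT1-MMP association and most endosomal recruitment. R93A keeps most lipid binding, yet loses both association and recruitment. Your diffuse signal therefore probably owes much more to losing the partner than to losing PI3P binding.

Here is how to resolve it.

1. Make R42A and R93A individually, and run them beside wild type and your double mutant. This matters most.
2. Check each on lipid strips and by co-immunoprecipitation with MT1-MMP, since your vesicle marker is also the candidate recruiter. Do this with full-length TKS5 and the PX domain alone. Losing one activity while keeping the other also argues against gross misfolding, which band strength cannot do.
3. Segment the mCherry vesicles and measure GFP intensity inside them. Your two scoring categories could hide the slight reduction expected from R42A. Compare cells with similar TKS5 levels, and hold MT1-MMP constant because extra MT1-MMP can drive recruitment.
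4. Film wild-type TKS5 while adding the VPS34 inhibitor SAR405 at 6 µM, which depletes endosomal PI3P within 15 minutes. TKS5 at invadopodia relies on another lipid and should stay put.
5. Compare full-length MT1-MMP with a version lacking its cytosolic tail in MT1-MMP knockout cells. Any endogenous protein can make a complete tail requirement look minor.

If the mutants, inhibitor and tail deletion agree, write that both inputs contribute. Until then, write that recruitment requires an intact PX domain and that the lipid contribution is unresolved.

The evidence for this pattern comes mainly from cancer lines overexpressing MT1-MMP, so check at endogenous levels before generalising, as lipids could matter more there. Strips can also miss residual bilayer binding, which you can look for with liposomes. Finally, say "associates with" MT1-MMP, because direct binding has not been established.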